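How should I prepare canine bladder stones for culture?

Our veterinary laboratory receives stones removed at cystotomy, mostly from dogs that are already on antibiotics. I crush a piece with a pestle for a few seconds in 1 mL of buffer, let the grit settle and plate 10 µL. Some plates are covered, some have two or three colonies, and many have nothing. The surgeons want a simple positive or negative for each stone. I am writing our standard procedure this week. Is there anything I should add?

Best answer: Replace the pestle with one short run in a bead beater. Bacteria that survive treatment probably sit inside the stone, and those left in the grit never reach your agar. You plate only 1% of the suspension, so a stone giving two colonies could easily give none after slightly poorer crushing. Brief beating appears to free more cells than it kills.

1. Weigh a fragment and seal it in a reinforced tube with sterile metal beads and 1 mL of sterile buffer, such as 30% glycerol in phosphate-buffered saline. Prepare a blank tube without stone.
2. Beat once for 15 seconds at about 8,000 rpm. Machines differ, so use spare pieces to find the shortest run that makes a slurry.
3. Spread 10 µL on blood agar and 10 µL on MacConkey agar.
4. Incubate at 37°C in 5% carbon dioxide for 48–72 hours.
5. Multiply the colonies on a plate by 100 to get colony-forming units per mL, and identify even sparse growth.
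6. Compare isolates with the blank and the dog's urine culture. A urine match supports real recovery, whereas an unmatched environmental species suggests contamination.

With human kidney stones, a quick grind may miss roughly a quarter of the positives. That figure is provisional and may not carry over to dogs, and thorough grinding might do better. To check, randomly assign equal masses of each stone to the two methods, using equal buffer volumes. If b of n stones grow only after beating and c only after grinding, your gain is (b − c)/n. Apply the exact McNemar test, which gives a two-sided P of 2 × 0.5^b when c is zero.

Your covered plates will usually be positive either way. Report the empty ones as "no growth detected," because these conditions also miss anaerobes and some fastidious organisms.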